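Glance at a bacterial lawn with no phage plaques, and you might write "not a host". You could be wrong. A plaque appears only if infection travels outward through the agar, round after round. A phage can fail at the travelling and still make progeny, as counts from liquid culture reveal.

A yeast two-hybrid plate can fool you too. Cells are meant to grow when two proteins bind, but a partner that is quickly broken down may give no colonies, probably because too little survives. The mechanisms differ, but both results depend on a second achievement that nobody meant to measure.

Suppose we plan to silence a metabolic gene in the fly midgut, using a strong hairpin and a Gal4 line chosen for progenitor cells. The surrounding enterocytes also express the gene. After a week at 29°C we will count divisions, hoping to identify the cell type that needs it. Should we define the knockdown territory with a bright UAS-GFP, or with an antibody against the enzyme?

Ask what second achievement the first method requires. A cell must make enough reporter to stand out, and whatever falls short gets recorded as zero. Green cells are our plaques and colonies, while silencing is the infection or binding that may occur without them. We could draw the territory too narrowly and assign an enterocyte function to progenitors. In yeast you can try boosting the signal, but here even a brighter reporter would not tell us how much enzyme remains.

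Gal4-driven RNAi can strip protein from cells with no visible GFP, probably because modest amounts of hairpin suffice. The ovarian driver c587 does so in cap cells, even when flies are reared at 18°C. For our gut line we can only suspect it, so choose the antibody. Stain after the same week at 29°C, identify enterocytes by their large nuclei, and compare them with control enterocytes. If their staining falls, keep both cell types as candidates until a cell-specific rescue, verified by staining, separates them.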